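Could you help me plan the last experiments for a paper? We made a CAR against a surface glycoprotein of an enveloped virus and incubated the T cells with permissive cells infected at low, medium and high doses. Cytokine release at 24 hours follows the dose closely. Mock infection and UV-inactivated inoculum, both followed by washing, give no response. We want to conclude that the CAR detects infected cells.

Cytokine in such wells comes from whatever engages the CAR, and infected cultures offer two candidates: cell membranes and newly released virions. Both increase with dose. Your UV control produces no progeny, so it cannot distinguish them.

Start by leaving the targets out. Give 50,000 T cells purified virions at 0.5–8 infectious units per cell, include a zero-virus well, and assay after 24 hours. Run your CAR beside irrelevant CAR and non-transduced cells, with anti-CD3/CD28 as the positive control. If yours alone reacts, it detects particles. How widely this happens is still uncertain.

Then measure supernatant genomes by qPCR at each dose and compare cocultures with matched virion-only wells, without subtracting. Similar output means particles might suffice.

Base your conclusion on separate evidence: antigen on unpermeabilised targets, plus specific lysis. With a luciferase reporter virus, divide six-hour coculture supernatant signal by that of infected cells alone, and require a ratio above non-transduced controls. Otherwise, attribute the cytokines to antigen on cells, particles or both.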